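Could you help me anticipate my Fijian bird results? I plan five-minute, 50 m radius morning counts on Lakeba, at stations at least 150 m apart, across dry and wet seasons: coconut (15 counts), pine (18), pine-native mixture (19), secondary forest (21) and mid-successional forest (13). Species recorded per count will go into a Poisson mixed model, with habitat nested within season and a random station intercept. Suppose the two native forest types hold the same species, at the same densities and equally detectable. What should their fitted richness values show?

Let's start with what goes into the model: each row is the number of species recorded in one five-minute count over one fixed area. Its expected value is the sum, across species, of each one's chance of being recorded. With the same species, densities and detectability, and broadly similar spacing of birds, we get the same sum in both forests.

We might worry that secondary forest has 21 counts against 13 in mid-successional forest, since more sampling turns up more species. That would matter if we pooled counts into a species list for each habitat. Here, though, we are estimating a mean per count, and the twenty-first count has the same expectation as the first. The extra counts improve precision without raising the mean, so we need no rarefaction or effort offset.

How far apart could the estimates fall by chance? If we take five species per count for illustration, Poisson standard errors are roughly 0.5 and 0.6, giving about 0.8 species for their difference. Splitting those counts evenly between seasons raises that to roughly 1.1. Variation among stations could widen it, while the tendency of species counts to vary less than Poisson counts could narrow it.

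So we should expect approximately equal fitted richness per count in secondary and mid-successional forest within each season, with a ratio near one and a log-scale contrast near zero. The mid-successional estimate will probably have the wider confidence interval, and both may shift together between seasons.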